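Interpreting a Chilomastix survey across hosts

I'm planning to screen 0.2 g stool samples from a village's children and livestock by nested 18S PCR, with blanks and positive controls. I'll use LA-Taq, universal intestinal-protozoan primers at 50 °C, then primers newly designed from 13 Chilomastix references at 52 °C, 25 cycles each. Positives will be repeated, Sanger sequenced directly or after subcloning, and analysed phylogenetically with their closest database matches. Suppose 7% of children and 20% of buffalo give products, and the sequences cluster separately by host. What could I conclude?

My first thought is that primers annealing at 52 °C could amplify relatives such as Retortamonas. Fifty total cycles offer a theoretical gain of about 10^15, against roughly 10^10 to 10^11 needed to see one starting copy, so even inefficient mispriming could give a band. But every positive is sequenced and compared with its closest matches. To fool me, another genus would have to fall within Chilomastix across hundreds of bases, which is unlikely. Subcloning resolves mixtures, and repeat amplification should expose chimeras. Polymerase errors, roughly a few per kilobase at worst, wouldn't sort by host.

I also wonder about missed infections. If I assume a 100 µl extract and 2 µl of template, each reaction samples about 4 mg of stool. That is roughly four cysts at 1,000 per gram, but 0.4 at 100 per gram. Multiple 18S copies help, yet light shedding and primer mismatches could still lower the detection rates. Neither would manufacture separate sequence clusters.

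Provided the sequences group with Chilomastix references, I would conclude that its DNA was detected in 7% of sampled children and 20% of sampled buffalo, probably underestimating carriage, and that the two hosts carry distinct, host-associated lineages. That gives no evidence of transmission between buffalo and children in this village and argues against buffalo being the children's main source. It doesn't exclude rare sharing or establish strict host specificity or new species.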